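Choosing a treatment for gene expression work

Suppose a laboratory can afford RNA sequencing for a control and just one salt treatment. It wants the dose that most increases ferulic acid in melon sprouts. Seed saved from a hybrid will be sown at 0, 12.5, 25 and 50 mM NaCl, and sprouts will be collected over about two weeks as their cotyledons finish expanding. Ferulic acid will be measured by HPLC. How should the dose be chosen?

The customary procedure is to combine each tray's sprouts and rank the doses by mean concentration, but this can reward a dose merely for delaying development. Melon sprouts that reach full expansion a week late average about four times the hydroxycinnamic acids, the class containing ferulic acid. That gap generally exceeds the effect of mild salt. Because salt can enlarge the late share, a combined sample can become richer while neither early nor late sprouts change. The sequencing budget would then go toward explaining an induction that never occurred.

Instead, pick fully expanded sprouts around days 6 to 7 and again around days 14 to 16, assuming 20 °C and 12 hours of daily light. Count, weigh and assay each pick separately. This doubles the assays, and its advantage over pooling has not been measured directly. Fit dose, cohort and their interaction, with tray as a random effect, since salt can raise a compound in only one cohort. Report cohort shares and harvest days.

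Choose the dose by its increase over the control within a cohort, and sequence that same cohort in both treatments.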